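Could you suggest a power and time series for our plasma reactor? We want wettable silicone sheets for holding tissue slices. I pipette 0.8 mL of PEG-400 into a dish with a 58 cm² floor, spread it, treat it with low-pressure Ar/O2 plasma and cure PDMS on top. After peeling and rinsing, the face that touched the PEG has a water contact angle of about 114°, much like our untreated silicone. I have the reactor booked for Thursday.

Keep your settings and use Thursday to thin the PEG. Yours is about 140 μm deep, and it should be 20–30 μm. Beyond roughly 50 μm, the plasma-formed skin fails to close or survive casting, so you peel off bare silicone. Its wrinkles probably need to rest on the dish floor, although that contact is only inferred.

1. Activate an empty dish with Ar/O2 plasma and weigh it.
2. Flood the floor with about 6 g of PEG.
3. Drain it under vacuum for 60 minutes, with the opening facing downward at about 35°.
4. Reweigh it. Depth in micrometres is 10,000 × m/(1.123 × 58), where m is the grams of PEG left. Adjust the draining time until you retain 0.13–0.20 g, remembering that PEG on the walls inflates the estimate.
5. Run your plasma, and cast only on a matte, closed skin. If it stays clear, drain the next dish longer.

Measure angles at several spots after peeling and rinsing. Expect about 20° or less where the skin transferred, with some patchiness from Ar/O2.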